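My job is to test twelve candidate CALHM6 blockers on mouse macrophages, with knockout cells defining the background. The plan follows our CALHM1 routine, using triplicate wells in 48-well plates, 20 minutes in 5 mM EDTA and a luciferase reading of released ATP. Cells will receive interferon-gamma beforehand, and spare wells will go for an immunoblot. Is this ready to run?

The blot will tell me how much protein exists, whereas the assay depends on how much has reached one particular membrane. Making and delivering are separate jobs, and close relatives can differ at the second. I remember an NADPH sensor that is made well but fails to accumulate in mitochondria despite its targeting peptide, while a version with a shorter linker gets there. Nobody knows why.

So I can't assume that CALHM6 goes where CALHM1 goes. In fact, tagged CALHM6 is mostly intracellular, which is probably why brief calcium removal draws no detectable ATP through it, even after strong induction. My vehicle-treated wild type would sit at knockout level. With nothing to block, I could write off twelve compounds without having tested any.

The plan needs a different release step. I'll seed 150,000 resting cells per well and keep their normal calcium-containing medium. Along with each compound or vehicle, I'll add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to protect the slowly emerging ATP. Unstimulated wells get ARL 67156 alone. Everything then stays at 37°C for three hours without a wash. I'll confirm a gap between genotypes this way before using up any compounds.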